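When a signal needs two things to happen, its absence cannot tell you which one failed.

Take the hunger neurons of a mouse. Stimulating an engineered Gs-coupled receptor there can drive days of feeding, yet the customary activation marker, c-fos, doesn't detectably rise. Nobody knows why. Stain for phosphorylated CREB, another consequence of signalling, and you see that the receptor works.

Or take kidney cells in a perfused chip. A compound can kill them without raising the injury marker KIM-1 in the outflow. That marker must be both made and released, and some compounds possibly hinder release. In both fields, trusting one downstream response hides a real event.

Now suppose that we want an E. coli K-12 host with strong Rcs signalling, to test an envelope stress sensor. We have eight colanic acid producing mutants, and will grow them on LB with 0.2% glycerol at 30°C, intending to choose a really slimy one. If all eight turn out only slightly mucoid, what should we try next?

Again we are judging an early event by a late one, and whatever stalls between them will look inactive. Rcs signalling corresponds to receptor activation or injury, and slime to the marker. If we start again with new mutants, we may throw away an excellent host.

So retest these eight. Mucoidy cannot rank capsule expression, probably because it largely shows shed polymer. A strain that keeps its capsule anchored can look modest and express far more.

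Here, though, even the direct test has a complication, because such cells can resist pelleting. Spin 1 ml at 3,300 × g for 10 minutes, and if the liquid remains cloudy, extract RNA from unspun culture. Sample exponential and stationary phases in the same medium at 30°C. Run RT-qPCR for wza and rprA, normalise to 16S rRNA and then the parent, and choose your host on those numbers.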